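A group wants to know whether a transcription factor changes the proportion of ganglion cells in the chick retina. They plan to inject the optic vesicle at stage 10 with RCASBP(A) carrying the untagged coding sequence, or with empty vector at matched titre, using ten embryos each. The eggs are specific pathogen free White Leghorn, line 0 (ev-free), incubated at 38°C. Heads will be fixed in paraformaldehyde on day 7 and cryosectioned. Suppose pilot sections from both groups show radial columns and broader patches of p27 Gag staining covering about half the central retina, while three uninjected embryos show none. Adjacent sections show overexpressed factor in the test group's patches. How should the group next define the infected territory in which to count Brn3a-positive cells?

The pilot shows Gag in columns and patches across half the central retina in both groups, which leaves plenty of tissue to count. Endogenous viral protein could mimic infection, but these are ev-free embryos and the uninjected ones are blank. RCAS can lose its insert while spreading, but adjacent sections show the factor in the patches, so wholesale loss is unlikely.

Timing needs more thought. Stage 10 falls at about a day and a half, and integration and expression take roughly another day. Central ganglion cells are born mainly between days three and six, so the first infected progenitors should express the factor in time. With cycles of around ten to fifteen hours, their descendants can form substantial columns by day 7. Each further round of viral spread takes about a day, so patch margins may have been infected after some ganglion cells were born. I expect that to dilute an effect, but it gives me no reason to abandon the marker.

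It does affect what I count. This virus needs dividing cells, so early ganglion cells can remain negative inside a patch that was infected later. Scoring only individually Gag-positive cells would favour progenitors, and would distort the comparison if the insert slowed spread. Counting through the full retinal thickness avoids much of that bias. Sideways movement of a few cell diameters should matter little in patches tens of cells wide.

Outlining territory by the factor itself would leave the empty vector group without an equivalent boundary, whereas Gag treats both alike.

I would therefore use p27 Gag, co-stained with Brn3a and a nuclear dye, to outline infected radial territories in both groups, and count Brn3a-positive cells as a fraction of all nuclei within them, treating each embryo as one replicate. My two precautions would be drawing outlines with Brn3a hidden and matching central retinal position. I am fairly confident this ordinary approach is sound here.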